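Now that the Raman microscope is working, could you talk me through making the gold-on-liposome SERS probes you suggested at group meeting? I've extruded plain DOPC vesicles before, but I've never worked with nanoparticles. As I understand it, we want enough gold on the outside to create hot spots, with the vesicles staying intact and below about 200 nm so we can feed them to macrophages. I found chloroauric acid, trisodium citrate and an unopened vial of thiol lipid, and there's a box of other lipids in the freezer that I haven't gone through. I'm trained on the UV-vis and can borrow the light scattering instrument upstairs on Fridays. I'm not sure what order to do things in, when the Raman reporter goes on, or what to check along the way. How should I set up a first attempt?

I'd make the gold and vesicles separately, combine them, and add the reporter last. First, search the freezer for DOTAP or another cationic lipid, and order some if necessary. Its charge draws in the negative citrate gold, whereas a thiol lipid such as DPSH makes the membrane negative, repelling the particles before they can bond.

For the gold, boil 50 mL of 0.25 mM chloroauric acid in very clean glassware, quickly stir in 1.5 mL of 1% trisodium citrate, and boil for 15 minutes. Expect red particles of about 15 nm, absorbing near 520 nm. Weigh the gold salt with a plastic spatula, since it attacks metal.

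Make DOPC/DOTAP/thiol vesicles at about 65:25:10 by mass, hydrating to 1 mM in degassed 5 mM HEPES, pH 7.4, without salt, which aggregates gold. Extrude through 100 nm pores on Thursday so the thiols are fresh for Friday. If the instrument upstairs measures zeta potential, check that the vesicles are clearly positive before adding them to gold.

Dilute the vesicles tenfold and rapidly mix 10, 20, 40 and 80 µL into separate 1 mL portions of gold, giving roughly 200 down to 25 particles per vesicle. After an hour, look for a purple or blue colour with a red-shifted spectrum, a diameter below 200 nm and a PDI below about 0.25. Measure gold and vesicles separately too. Attachment should raise the vesicles' average size by roughly two particle diameters, with no separate gold peak. Sediment suggests bridging between vesicles, so try less lipid, while a sample that stays red may need more DOTAP.

Add 1 µM 4-mercaptobenzoic acid to the best sample, wait 30 minutes, and look for bands near 1080 and 1590 cm⁻¹ using about 1 mW at 633 or 785 nm. The signal should clearly beat gold plus reporter alone. If it's weak, try 30 nm gold on smaller vesicles.

Before moving to macrophages, dialyse away free reporter and recheck size and signal in culture medium, adding a little PEG thiol after the reporter if the probes clump. Size alone won't prove the vesicles are intact, so confirm that by cryo-TEM if you can.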